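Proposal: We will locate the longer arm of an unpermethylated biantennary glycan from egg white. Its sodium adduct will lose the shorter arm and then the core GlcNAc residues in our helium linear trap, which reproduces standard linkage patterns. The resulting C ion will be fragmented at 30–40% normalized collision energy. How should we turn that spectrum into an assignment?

Review: The unfixed collision energy is harmless, since the diagnostic ratios change little between 25% and 100%.

You will be identifying an intermediate, and a reference can mislead if it was reached by different steps. For unknown reasons, a 1→6-linked mannose shows an enlarged 90 Da loss, mimicking some 1→3 content, when its 3-arm is the last thing removed. Your last cleavage removes the core, however, which is where the ordinary reference applies.

Simply compare the losses of 60, 90 and 120 Da. About 5:3.5:1 places the longer arm at position 6. A 90 Da loss at least five times each of the others places it at position 3. Your cleavage order needs no correction.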